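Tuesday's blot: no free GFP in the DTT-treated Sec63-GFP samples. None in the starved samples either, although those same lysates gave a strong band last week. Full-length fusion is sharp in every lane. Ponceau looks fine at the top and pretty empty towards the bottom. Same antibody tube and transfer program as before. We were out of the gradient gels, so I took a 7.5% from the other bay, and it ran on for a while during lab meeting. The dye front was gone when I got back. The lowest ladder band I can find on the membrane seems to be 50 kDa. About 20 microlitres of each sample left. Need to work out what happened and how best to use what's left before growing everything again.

I almost certainly ran the free GFP off the gel. It's about 27 kDa, so it would travel at or near the front on a 7.5%, and I lost the front and apparently everything below 50 kDa. That explains the empty lower Ponceau and the blank starved controls, while the sharp fusion shows that the antibody works. Tuesday's blot tells me nothing about DTT, and there's no need to regrow yet.

For the rerun, I'll do the following:

- I'll wait for a 4 to 20% gradient gel or pour a 12%, checking the label if I borrow one.
- I'll warm and mix the samples to redissolve the SDS, without boiling, since Sec63 can aggregate. Loading 8 to 10 µl leaves enough for a second attempt. If that's well below my usual load, I'll use the full amount once.
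- I'll include untreated, DTT and starved samples, plus any autophagy mutant I have, with the ladder between starved and DTT to prevent spillover.
- I'll set the timer on the power supply and stop with the dye about 1 cm from the bottom.
- I'll keep the same transfer and antibody conditions, and check for the 25 kDa marker and low Ponceau bands before blocking.
- I'll take short and long exposures, since the DTT band may be much weaker than the starvation band.

If the starved band returns and DTT shows one too, I can quantify free GFP as a fraction of total GFP per lane. If only the starved band returns, cleavage with DTT really is low, and the next culture should be a time course with fresh DTT. DTT can inhibit the vacuolar proteolysis that releases GFP, so I'd also image delivery to the vacuole before reading a weak or absent band as less ER-phagy. If both are blank and the small markers are missing or weak, I'll suspect transfer and use the remainder with a 0.2 µm membrane and a shorter program. If both are blank despite a good transfer, I'll try fresh antibody dilutions on that membrane before regrowing.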